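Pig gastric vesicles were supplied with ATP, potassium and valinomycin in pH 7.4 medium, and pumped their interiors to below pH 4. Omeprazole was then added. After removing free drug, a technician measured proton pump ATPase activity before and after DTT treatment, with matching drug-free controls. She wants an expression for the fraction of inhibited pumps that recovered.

Start with the bond that produces the inhibition. Omeprazole kept at neutral pH without acid activation can form DTT-resistant cysteine adducts, probably through benzimidazole C2. Here, however, the vesicle interiors are acidic. The drug accumulates there, becomes activated and forms the familiar disulfides with cysteines facing the lumen. The ordinary interpretation of DTT recovery therefore applies.

Let a be the activity before DTT divided by that of its drug-free control. Let b be the corresponding ratio after DTT, using the DTT-treated control. Subtract background ATPase activity and normalize to protein before forming either ratio.

Activity is proportional to the number of working pumps, so the fraction initially inhibited is 1 − a. If reduction releases a fraction R of those pumps, the working fraction becomes b = a + R(1 − a). Rearranging gives R = (b − a)/(1 − a).

Because free drug was removed, continuing inactivation needs no correction. She should calculate R for each replicate and report it as the fraction reactivated by disulfide cleavage under her reduction conditions.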